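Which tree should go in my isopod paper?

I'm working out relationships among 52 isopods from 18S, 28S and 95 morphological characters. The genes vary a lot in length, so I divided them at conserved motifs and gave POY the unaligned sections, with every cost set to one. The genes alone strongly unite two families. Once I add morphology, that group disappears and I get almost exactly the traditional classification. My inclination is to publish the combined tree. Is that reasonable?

**Best answer:** I would rerun it first. Your search was free to realign the genes around the tree that morphology prefers, which can erase real disagreement even when every cost is one. Compare the implied alignments from your two runs. If they differ at the sites that supported the lost group, be suspicious.

The remedy is to settle homology in advance wherever secondary structure permits. Match the sequences to structural models and look for compensatory changes confirming the stems. Read all confidently aligned regions in as prealigned, treating their gaps as a fifth state. Leave only the doubtful regions unaligned, one per fragment, with variable stem tips joined to their terminal loops. Give non-homologous helices different fragments so POY cannot match their bases. Now add morphology at weight one and search again.

Expect a somewhat longer tree, which is simply the price of less alignment freedom. This approach has had little testing and doesn't guarantee the true tree, so also see whether the fixed sites alone unite your two families.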